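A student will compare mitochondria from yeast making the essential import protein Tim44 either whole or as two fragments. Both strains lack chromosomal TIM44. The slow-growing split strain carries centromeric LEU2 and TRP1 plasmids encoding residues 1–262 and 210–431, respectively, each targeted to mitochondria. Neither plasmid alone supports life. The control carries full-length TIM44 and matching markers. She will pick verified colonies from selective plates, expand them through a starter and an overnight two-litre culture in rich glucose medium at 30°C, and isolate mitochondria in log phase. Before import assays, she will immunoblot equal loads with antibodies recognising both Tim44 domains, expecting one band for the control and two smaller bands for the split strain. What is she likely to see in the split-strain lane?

If the cells she harvests still live on two separate fragments, she should see two smaller bands and no full-length Tim44. The chromosomal gene is gone, so it cannot supply the whole protein, and the antibodies cover both domains. Rich medium removes selection for LEU2 and TRP1, but a cell that simply loses either plasmid cannot keep growing, so plasmid loss alone will not change the pattern.

That assumes the two coding sequences stay separate, though. Both contain residues 210–262, which means about 160 base pairs of shared sequence unless one was recoded. That is ample for homologous recombination in yeast. An exchange there joins the start of one construct to the end of the other, rebuilding full-length TIM44 in frame, with its promoter and targeting sequence. Any shared vector sequence would help this resolve into a stable plasmid.

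Would such a rare event matter? A two-litre culture holds tens of billions of cells, some 35 doublings from the colony's founder, so there are many opportunities. The split strain is slow, whereas a recombinant should grow much like the control. For illustration, a cell growing twice as fast gains about 30,000-fold on its neighbours while they double fifteen times. In rich medium it can also discard the leftover fragment plasmid. Verifying the starting colony does not exclude a few such cells or prevent later ones, and a healthy overnight culture could be a sign that they have taken over.

I therefore expect a full-length band at the control's position in the split-strain lane, possibly dominant, with the two fragments weaker or even absent. The proportions depend on when recombinants arise and on their actual growth advantage. Import by those mitochondria could then look normal because of intact Tim44.

Before the large preparation, she should recode the overlap in one plasmid with synonymous codons, keeping the proteins unchanged. She should then use her planned blot to accept only preparations with no detectable full-length protein.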